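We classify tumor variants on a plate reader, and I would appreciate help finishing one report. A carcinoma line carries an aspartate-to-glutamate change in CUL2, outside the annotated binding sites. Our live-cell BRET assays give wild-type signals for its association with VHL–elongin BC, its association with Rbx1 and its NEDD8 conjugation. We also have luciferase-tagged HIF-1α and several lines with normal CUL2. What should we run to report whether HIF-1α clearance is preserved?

Your priorities are to measure VHL binding to HIF-1α with the variant present, and to see whether the carcinoma line still responds to losing the ligase. Your three signals all describe assembly. A subtle scaffold substitution can preserve that and still compromise degradation, apparently through poorer substrate recruitment, whichever instrument you use.

Begin with an activity plate containing vector, normal CUL2 and variant, keeping cullin and VHL expression matched. Choose a dose below saturation at which normal CUL2 clearly reduces the reporter, since otherwise the score cannot be interpreted. Taking S as normalized luminescence, compute (S_vector − S_variant)/(S_vector − S_wild-type). A fully active variant scores about one, and an ineffective one about zero.

Next, pull down VHL from those three conditions and divide the recovered HIF-1α signal by recovered VHL. Give a short proteasome inhibitor treatment first and check that inputs are similar. Otherwise, surplus substrate in the variant sample could make poor binding look adequate. Given your normal BRET results, a low ratio points to defective capture. If the ratio is normal but clearance fails, investigate ubiquitin transfer.

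Then knock down CUL2 and VHL individually in the carcinoma line and your comparison lines, in normal oxygen, and confirm the knockdowns. This degron is primed by hydroxylation, so use a prolyl hydroxylase inhibitor where other systems would need a kinase inhibitor. If HIF-1α climbs in the comparison lines alone, the carcinoma pathway is probably inactive already. Check its VHL and degron sequences too.

Finish with half-life, ubiquitination and mRNA measurements, including a degron-mutant reporter as a negative control, and see whether normal CUL2 reverses any defect.

Support for this kind of failure is limited to one CUL3 variant, so let your results decide, and restrict the report to HIF-1α.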